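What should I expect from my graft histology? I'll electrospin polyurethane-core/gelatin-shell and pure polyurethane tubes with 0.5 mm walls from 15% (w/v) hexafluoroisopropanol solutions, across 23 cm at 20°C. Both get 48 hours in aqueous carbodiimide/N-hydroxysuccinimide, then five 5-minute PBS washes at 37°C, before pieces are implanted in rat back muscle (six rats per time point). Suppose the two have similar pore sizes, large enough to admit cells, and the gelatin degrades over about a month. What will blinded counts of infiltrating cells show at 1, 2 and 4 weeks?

With similar pores that already admit cells, the difference will come mainly from the fibre surfaces and how they change. Pure polyurethane is relatively hydrophobic, and cells attach to it through adsorbed proteins. Gelatin wets readily and offers integrin-binding sites that support migration. As it degrades, it also frees some space while the polyurethane cores hold the structure open.

Residual hexafluoroisopropanol could suppress colonisation if a toxic amount reached the muscle, and freshly spun fibres can retain some. However, it boils at about 58°C, so most evaporates during spinning, and it is fully miscible with water. A small molecule diffuses out of a wet, porous 0.5 mm wall in roughly minutes to hours. The 48-hour aqueous treatment and five washes should leave too little to affect your counts.

At 1 week, expect cells mainly near the surfaces of both materials, largely macrophages with some neutrophils and early fibroblasts, and probably a modest lead for the gelatin-shell grafts. At 2 weeks, those grafts should contain clearly more cells, reaching deeper into the wall. By 4 weeks, with most of the gelatin gone, they should be populated through much or all of their thickness, with fibroblasts, new collagen and some capillaries. Pure polyurethane should also gain cells, but more slowly and with a sparser centre. Counts should therefore rise in both groups, with the gelatin-shell grafts ahead, most clearly at 2 and 4 weeks.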